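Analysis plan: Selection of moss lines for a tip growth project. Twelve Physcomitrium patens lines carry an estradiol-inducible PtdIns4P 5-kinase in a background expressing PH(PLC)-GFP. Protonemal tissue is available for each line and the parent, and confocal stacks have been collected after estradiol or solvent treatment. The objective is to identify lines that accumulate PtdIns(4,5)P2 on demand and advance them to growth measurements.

Primary endpoint. Selection will rest on extracted lipids from all twelve lines. No line will be excluded for lacking GFP recruitment, because PH(PLC) can stay cytosolic in Arabidopsis roots despite massive accumulation. That evidence does not extend to moss, so we will compare our images with the lipid values before trusting them.

Measurement. At least three induced and three mock samples per line, including the parent, will undergo ³²P-orthophosphate labeling, thin-layer chromatography and phosphorimaging. Labeling time will be piloted for protonemata. PtdInsP2 and PtdInsP will be expressed relative to total labeled phospholipid.

Decision rule. A line advances if its induced/mock changes in PtdInsP2 and PtdInsP2/PtdInsP reproducibly exceed the parent's and its mock levels match the parent's. A provisional twofold threshold will be adjusted to replicate scatter. Dose and time series will then identify the shortest adequate induction.

Supporting endpoint. Loss of red-tagged PH(FAPP1) from the plasma membrane will corroborate substrate use but will not rank lines.

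Interpretation. Isomers will remain unresolved, and growth changes may also reflect PtdIns4P depletion.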